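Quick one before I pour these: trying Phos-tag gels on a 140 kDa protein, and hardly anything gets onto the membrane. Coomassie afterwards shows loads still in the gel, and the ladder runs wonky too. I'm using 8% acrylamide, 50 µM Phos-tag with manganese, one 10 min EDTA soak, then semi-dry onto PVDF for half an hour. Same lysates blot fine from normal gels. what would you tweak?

Pour 6% gels with 25 µM Phos-tag, wash longer in EDTA and switch to wet transfer. Manganese Phos-tag holds phosphoproteins in the gel, and one soak plus 30 minutes of semi-dry is too little at 140 kDa.

- Keep the MnCl2 at twice the Phos-tag concentration, so 50 µM. The softer gel should help both separation and transfer, but handle it gently.
- Wash three times for 10 minutes in transfer buffer with 10 mM EDTA, then for 10 minutes without EDTA, rocking in plenty of buffer.
- Transfer overnight at about 30 V in the cold, in Tris-glycine with 10% methanol and 0.05% SDS to help large proteins out.
- Don't trust the ladder. Prestained markers often distort on these gels, partly because of EDTA in their buffer. Leave it out or separate it from your samples with a lane of sample buffer, and use phosphatase-treated lysate as your reference.

Stain the gel again afterwards, and put a second membrane behind the first to check for blow-through. If plenty remains in the gel, raise the SDS to 0.1% or try 5% acrylamide. If semi-dry is your only option, keep the extra washes and run for 60 to 90 minutes without letting the stack dry out or overheat.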